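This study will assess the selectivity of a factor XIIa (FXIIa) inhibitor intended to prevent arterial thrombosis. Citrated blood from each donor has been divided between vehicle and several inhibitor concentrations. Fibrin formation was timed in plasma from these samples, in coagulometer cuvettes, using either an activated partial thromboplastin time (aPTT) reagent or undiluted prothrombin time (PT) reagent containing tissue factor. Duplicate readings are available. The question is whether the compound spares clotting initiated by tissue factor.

**Choice of control.** Tissue factor (TF) can be a misleading negative control in brief whole-blood perfusions at arterial shear, where fibrin on immobilised TF may remain partly FXIIa-dependent. Reports of that behaviour are mixed, and any later flow work should test for it with corn trypsin inhibitor. Here, undiluted PT reagent supplies a large excess of TF and clots plasma within seconds, independently of factor XII. PT will therefore serve as the usual FXIIa-independent control.

**Calculation.** We will average duplicates and divide each treated clotting time by the same donor's vehicle time. For each assay and concentration, we will report the geometric mean ratio with its 95% confidence interval, treating the donor as the unit of replication. Raw vehicle times will also be shown.

**Interpretation.** A prolonged aPTT with an unchanged PT will be considered consistent with FXIIa inhibition, although enzyme assays are needed to exclude other intrinsic pathway targets. Reproducible, concentration-dependent PT prolongation will be read as off-target activity or assay interference and will prompt testing against thrombin, factor Xa and factor VIIa.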